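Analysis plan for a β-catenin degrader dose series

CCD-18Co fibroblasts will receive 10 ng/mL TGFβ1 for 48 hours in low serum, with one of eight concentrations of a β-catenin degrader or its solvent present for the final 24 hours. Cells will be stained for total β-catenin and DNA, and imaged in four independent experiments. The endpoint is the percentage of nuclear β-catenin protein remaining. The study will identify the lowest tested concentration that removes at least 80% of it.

Most analysts would start with background-corrected nuclear intensity, and that is the right measure for this study. It becomes unreliable when used to infer canonical Wnt activity, since TGFβ-treated CCD-18Co cells can gain nuclear and cytoplasmic β-catenin with no accompanying Wnt transcription. Reports of that response conflict between labs, and a signalling study would have to check it locally with the nuclear:cytoplasmic ratio and AXIN2 or TOP/FOP. The endpoint here is the amount of protein left in the nucleus, which nuclear signal measures regardless of what the protein is doing. A ratio could even stay flat while the degrader emptied both compartments equally.

The analysis will proceed as follows.

1. Every plate will carry the full dose series, TGFβ-plus-solvent wells and secondary-only wells, all fixed and stained together.
2. Exposure will be set on the solvent wells so that the brightest nuclei are unsaturated, then held constant across the plate.
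3. Nuclei will be segmented from the DNA channel alone, so that those with little β-catenin are still counted. Overlapping, fragmented, mitotic and edge-touching nuclei will be excluded by the same rules in all wells.
4. The mean nuclear signal of the secondary-only wells will be subtracted from each nucleus's mean. The result will be multiplied by nuclear area to allow for differences in size.
5. Values will be averaged by well and then by concentration within each experiment. Cell counts will be recorded alongside them to reveal toxic doses.
6. Percentage remaining will be calculated as 100 × (corrected nuclear signal with degrader) / (corrected nuclear signal with solvent), using wells from the same plate.
7. The four experimental values will be plotted against log concentration with their mean and confidence interval, treating the experiment as the unit of replication.

The lowest concentration with a mean of 20% or less remaining will be selected.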